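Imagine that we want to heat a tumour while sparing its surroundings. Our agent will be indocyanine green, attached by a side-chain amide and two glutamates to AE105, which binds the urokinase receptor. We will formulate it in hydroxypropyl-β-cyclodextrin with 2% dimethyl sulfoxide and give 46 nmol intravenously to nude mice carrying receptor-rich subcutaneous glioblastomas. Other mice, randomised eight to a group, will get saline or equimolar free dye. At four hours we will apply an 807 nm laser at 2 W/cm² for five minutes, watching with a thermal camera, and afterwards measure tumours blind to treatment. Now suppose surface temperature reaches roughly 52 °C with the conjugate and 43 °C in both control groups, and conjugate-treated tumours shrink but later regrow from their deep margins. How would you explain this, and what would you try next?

Let's work backwards from the regrowth and ask what could have failed while our controls looked fine. Could attaching the peptide have spoiled the dye as a heater? Conjugation can shift absorption or change aggregation, but a side-chain amide leaves the chromophore essentially intact. We also see 9 °C of extra heating over both controls, so any loss is too small to stop it working. Free dye matching saline fits its rapid clearance by the liver.

What the camera cannot see is depth. It reports only the outermost fraction of a millimetre. Light at 807 nm fades over a few millimetres through scattering and absorption, and dye near the surface shades the tissue beneath. Meanwhile, perfused tissue under the tumour carries heat away. Around 52 °C, a few minutes can kill cells, whereas at 44 to 45 °C most survive the same exposure. We need a drop of only about 7 °C from skin to base, which is very plausible across a tumour several millimetres thick.

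Could the deep cells instead lack probe? Uneven delivery may contribute, but the deep margin is usually well perfused, and nearby heat would kill unlabelled cells too. Regrowth specifically on the side away from the laser points more strongly to the light and temperature gradient.

So our best explanation is that the conjugate heated and killed the upper tumour while the base received a sublethal dose. Next we would place a fine temperature probe at the deep margin, shielded from direct light, and check early histology for a surviving layer. We would then improve coverage with illumination from several sides or an interstitial diffusing fibre, aiming for roughly 50 °C at the base for several minutes, and consider a second dosed session. Simply raising surface power is less attractive, because our controls already reach 43 °C and we would begin burning the tissue we want to spare.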